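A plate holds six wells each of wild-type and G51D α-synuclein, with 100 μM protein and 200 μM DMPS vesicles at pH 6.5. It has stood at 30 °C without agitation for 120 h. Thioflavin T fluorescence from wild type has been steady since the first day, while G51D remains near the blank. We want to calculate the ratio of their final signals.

Each transition adds fluorescence, so approximate a trace by F(t) = F₀ + Σ Aᵢ/[1 + exp(−kᵢ(t − tᵢ))], with heights Aᵢ, steepnesses kᵢ and midpoints tᵢ. Well before its midpoint, even a huge term contributes almost nothing. G51D's midpoint can approach 300 h, with a height fiftyfold or more above wild type's, so today's ratio may invert. Therefore, record at least 400 h, allow 600 h, and compare at several shared times, keeping wild type below 1% of detector range. Since structure can change at constant F, follow circular dichroism and electron microscopy throughout.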